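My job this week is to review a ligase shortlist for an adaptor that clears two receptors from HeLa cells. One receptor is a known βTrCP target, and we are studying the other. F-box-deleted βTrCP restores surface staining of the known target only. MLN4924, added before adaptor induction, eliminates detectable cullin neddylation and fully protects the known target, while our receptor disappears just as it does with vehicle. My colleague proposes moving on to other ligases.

I will move on, starting with ligases outside the cullin family. Failed rescue by truncated βTrCP would worry me if an SCF ligase were still plausible, because that construct can miss a dependent target while protecting a control. I would then need a double knockout, separate paralog add-backs and an adaptor binding mutant. Here, however, MLN4924 shut down cullin ligases before the adaptor appeared, and our receptor left the surface regardless. Both βTrCP paralogs work through neddylated Cullin1, so my colleague's reading holds and I can skip building those lines.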